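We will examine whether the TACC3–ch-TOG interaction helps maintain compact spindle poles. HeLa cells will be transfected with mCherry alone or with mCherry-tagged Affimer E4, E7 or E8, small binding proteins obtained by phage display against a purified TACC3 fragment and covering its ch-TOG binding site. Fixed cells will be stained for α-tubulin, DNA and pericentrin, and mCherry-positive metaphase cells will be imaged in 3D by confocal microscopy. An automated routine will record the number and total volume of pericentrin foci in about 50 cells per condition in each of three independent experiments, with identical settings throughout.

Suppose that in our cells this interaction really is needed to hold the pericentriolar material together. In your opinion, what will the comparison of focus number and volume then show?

Let's follow the pericentrin from the centrosome to our final number. A normal metaphase cell has gathered it into two compact poles, with the remainder dispersed in the cytoplasm. If an Affimer blocks an interaction that holds this material together, spindle forces can pull pieces away. Those pieces could remain as separate foci, rejoin a pole or dissolve. Losing cohesion does not itself make or destroy pericentrin, so we mainly expect the same material in more pieces.

We then fix, stain and select mCherry-positive metaphase cells. Fragments should be retained and stained like the poles, and 3D imaging captures those outside the pole plane. We might leave out severely disrupted cells that no longer look like metaphase, which would understate the effect.

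Next comes segmentation. Very dim fragments fall below threshold and lose us volume, while optical blur enlarges small detected ones, and pieces close to a pole merge with it. To erase the rise in number, nearly every fragment would have to be too faint or too close to resolve. That is unlikely for a bright marker in a cell many micrometres across, although total volume will be only an approximate measure of material.

Could the Affimers fragment poles by binding something else? Selection against a purified fragment does not exclude that, but different binders would need to share an unrelated target, or the scaffold itself would have to disrupt poles. Both are less likely than action at the site they cover, and neither would remove the effect we are assuming.

We should therefore see more cells with over two pericentrin foci after Affimer expression, typically two main poles plus smaller fragments, while mCherry controls mostly show two. The strength may differ among E4, E7 and E8. Total volume per cell should stay broadly similar, with less volume per focus, indicating fragmentation of existing material.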